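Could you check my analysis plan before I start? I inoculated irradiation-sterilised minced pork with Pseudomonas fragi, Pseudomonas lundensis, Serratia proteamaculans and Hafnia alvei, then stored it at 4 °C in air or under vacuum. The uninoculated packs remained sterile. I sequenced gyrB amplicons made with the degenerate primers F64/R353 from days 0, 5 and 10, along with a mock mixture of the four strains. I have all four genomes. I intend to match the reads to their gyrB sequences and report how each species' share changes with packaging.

Your plan is sound. These primers need special handling when Firmicutes such as Carnobacterium, Leuconostoc or Brochothrix are present. In those organisms they also amplify the paralogue parE, which often supplies most of the reads, so both genes must be counted. All four of your strains are Proteobacteria, which yield only gyrB with this pair, and the pork was sterile beforehand. You can therefore count gyrB in the usual way.

1. Extract gyrB from the four genomes and trim each sequence to the amplicon.
2. Denoise the reads, remove chimeras and assign the variants. Choose an identity cutoff that separates your two Pseudomonas species.
3. Divide each species' gyrB reads by all gyrB reads in that sample.
4. Compare the mock profile with the proportions you mixed, to see whether any strain amplifies poorly.
5. Plot each species' share against time for both types of packaging, showing the replicate packs.

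Treat the shares as semiquantitative. A falling share can simply mean that other species grew faster, so you would need total counts to claim a decline.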